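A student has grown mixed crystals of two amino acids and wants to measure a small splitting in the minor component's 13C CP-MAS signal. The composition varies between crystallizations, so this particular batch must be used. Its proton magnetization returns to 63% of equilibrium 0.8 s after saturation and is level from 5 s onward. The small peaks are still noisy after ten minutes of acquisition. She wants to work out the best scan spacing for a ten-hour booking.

Recovery to 63% in 0.8 s means that T1 is 0.8 s. Dry milling with CuCl2 addresses recovery lasting hundreds or thousands of seconds, so this batch needs no treatment.

With spacing t, each scan contributes signal proportional to 1 − exp(−t/T1). A fixed booking holds N scans, with N proportional to 1/t. Signal accumulates as N and noise as √N, making sensitivity proportional to [1 − exp(−t/T1)]/√t. Setting the derivative to zero gives exp(u) = 1 + 2u, where u = t/T1, so u ≈ 1.26. She should scan about once a second.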